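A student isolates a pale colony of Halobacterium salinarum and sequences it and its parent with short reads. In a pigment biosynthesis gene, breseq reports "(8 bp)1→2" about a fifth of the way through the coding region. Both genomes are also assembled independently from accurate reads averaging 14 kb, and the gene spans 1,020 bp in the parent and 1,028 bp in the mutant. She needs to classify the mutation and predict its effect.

**Question 1. When can a call of this kind stand for a much larger change?**

It can do so when a genome has active insertion sequences and the evidence comes only from short reads. Many elements duplicate their target on arrival, and breseq may list that duplication without the element. A duplication of target-site length is then treated as a probable kilobase-scale insertion until reads or flanking PCR reveal its structure.

**Question 2. Could an element be hidden in this student's gene?**

No. Halobacterium does have active elements, but her long reads cross the entire locus and would contain any element lying there. The assembled alleles differ by 1,028 − 1,020 = 8 bp, exactly as reported. The structure is already settled, so no additional PCR is needed.

**Question 3. How should she report the mutation?**

She should count one small indel, an 8 bp tandem duplication, and draw the copies next to each other. Eight is not divisible by three, so the reading frame shifts early in the gene. The enzyme is probably inactive, which would fit the pale colour.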